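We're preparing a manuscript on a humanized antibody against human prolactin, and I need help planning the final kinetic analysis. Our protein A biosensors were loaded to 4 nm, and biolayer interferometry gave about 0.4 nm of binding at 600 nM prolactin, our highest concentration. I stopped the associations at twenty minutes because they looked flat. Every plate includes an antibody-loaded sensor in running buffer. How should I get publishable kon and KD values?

First establish whether the antibody stays put while it binds. Antigen speeds the release of certain antibodies from protein A, and a flat stretch can mean that arrival and loss temporarily balance. With your load, shedding just 5% would cost half your observed response. Neither subtracting the buffer sensor nor dividing by its remaining fraction fixes this, because it carries no complexes.

1. Prepare three sensors with equal loads. Place them in 600 nM prolactin, an unrelated protein, and buffer. Also expose an unrelated antibody to prolactin.
2. Keep recording well past the flat stretch, allowing up to two hours.
3. Examine the unsubtracted slopes. A fall that outpaces the reference only for the matching pair indicates induced release. Crossing below the reference is strong evidence, but remaining above it does not clear your antibody.
4. Repeat the concentration series with covalent coupling on amine-reactive sensors. Publish those constants if you find release or the formats disagree, since shedding lowers plateaus and probably inflates observed rates.

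How common this is remains unknown, so let these controls decide for your pair.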